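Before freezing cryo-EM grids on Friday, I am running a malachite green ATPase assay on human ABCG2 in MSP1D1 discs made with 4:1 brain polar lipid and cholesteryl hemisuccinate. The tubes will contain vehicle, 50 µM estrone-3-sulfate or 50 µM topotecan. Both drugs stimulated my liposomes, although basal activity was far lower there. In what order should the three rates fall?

Expect estrone-3-sulfate highest, vehicle in the middle and topotecan lowest. Your liposome ranking will mislead you because empty ABCG2 cycles much faster in these discs. Estrone-3-sulfate can push it faster still, but the topotecan-loaded cycle now lags behind the empty one, probably because the bulkier molecule delays closure. That drop is compatible with transport and is no reason to cancel your grids.

This expectation has a small evidence base, and lipids may contribute alongside the scaffold. Check it with a topotecan dilution series, an inhibitor control and separately prepared discs.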